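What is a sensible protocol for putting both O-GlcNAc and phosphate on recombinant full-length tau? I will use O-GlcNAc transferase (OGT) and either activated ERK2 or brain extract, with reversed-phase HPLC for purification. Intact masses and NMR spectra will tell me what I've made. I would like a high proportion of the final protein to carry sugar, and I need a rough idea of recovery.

Do your enrichment while the tau is still free of phosphate, and budget for losing about two thirds.

The attractive route is kinase, OGT, then HPLC, because heavily ERK2-phosphorylated tau takes up about 1.4 times as much sugar. Glycosylation remains incomplete, though, and C8 fractionation then yields no enrichment detectable by MALDI-TOF. That holds even at four or five phosphates, although the evidence is limited. The following route works, without being proven superior in final occupancy or yield.

1. Combine tau at 0.83 mM, OGT at 10 µM and UDP-GlcNAc at 10 mM. Hold at 31°C and pH 7.6 for three days.
2. Heat to 75°C and centrifuge. Separate on C8 with a 25-minute gradient of 21.5–41% acetonitrile in 0.1% TFA.
3. Confirm differences in sugar across the peak by MALDI-TOF (203 Da per GlcNAc) and click labeling, and combine the best fractions.
4. Freeze-dry and desalt the poorer ones, then repeat the reaction and separation. You should finish with around two GlcNAc per tau and S400 about 60% filled.
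5. For ERK2, incubate 100 µM enriched tau with activated kinase and Mg-ATP at 37°C for five hours. For extract, use 10 µM tau for 24 hours with okadaic acid, plus 10 µM PUGNAc to inhibit sugar removal. Heat, centrifuge, desalt and freeze-dry.
6. Count phosphates (80 Da apiece) and measure NMR occupancies beside an unglycosylated control.

Near-saturating ERK2 still adds about 17–19 phosphates, and extract totals move only slightly. However, glycosylated serines are unavailable to kinases, and extract phosphorylates S404 nearly a third less. ERK2 fills S404 regardless.

All this is established for the S262A variant in vitro. With another construct or weaker kinase treatment, glycosylate small phosphorylated and unphosphorylated samples alike and click-label their fractions. If both enrich, let yield and site pattern decide. If neither does, try ligation or another separation. If only the unphosphorylated one does, scale up the steps above.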